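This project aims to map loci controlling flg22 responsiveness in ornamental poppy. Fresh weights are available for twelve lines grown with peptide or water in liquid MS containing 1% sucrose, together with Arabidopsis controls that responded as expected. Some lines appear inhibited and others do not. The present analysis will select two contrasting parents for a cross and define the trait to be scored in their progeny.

Parent selection will wait until all lines have been measured without sucrose. At 1%, sucrose can suppress visible inhibition in responsive poppies and exaggerate differences between them. A cross based on the existing weights could therefore pair two lines that perceive flg22 equally well. The Arabidopsis controls establish peptide activity only, since that species responds with sucrose present.

**Measurement.** Seeds will germinate on solid MS for two to five days. Seedlings will then enter 24-well plates containing 500 µL per well of liquid MS with vitamins, pH 5.7, and either 5 µM flg22 or water. They will grow for six days at 23–25 °C with 16 hours of light daily. At least eight will be weighed per treatment, and the experiment will be repeated independently.

**Medium check.** A pilot will first cross both treatments with 0% and 1% sucrose, at one MS strength and without replacement. This is necessary because the evidence for masking is limited and partly confounded with medium renewal. Provided that sucrose-free medium supports healthy mocks and reproducible inhibition, it will be used for the full panel.

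**Trait.** Percent inhibition will be calculated as 100 × (1 − mean treated weight / mean mock weight) within line, medium and experiment. Media will never be pooled. Planning will assume that responsive lines are roughly a quarter lighter than their mocks.

**Decision.** Only contrasts that persist without sucrose across experiments will justify a cross. Those that vanish will be reported as medium-dependent. Any proposed insensitive parent will also undergo a leaf-disc luminol assay, and a reactive oxygen burst will rule out that label. If no stable contrast remains, more lines will be screened before crossing. Progeny will be scored in the medium used to select their parents.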